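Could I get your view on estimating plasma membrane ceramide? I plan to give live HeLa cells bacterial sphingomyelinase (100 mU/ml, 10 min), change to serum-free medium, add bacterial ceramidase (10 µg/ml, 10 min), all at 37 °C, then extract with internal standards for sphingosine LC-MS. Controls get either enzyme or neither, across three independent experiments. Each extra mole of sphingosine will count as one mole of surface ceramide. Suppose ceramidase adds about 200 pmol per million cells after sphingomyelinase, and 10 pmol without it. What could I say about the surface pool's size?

Let's imagine our estimate proves wrong although every control behaved. The step we never checked is whether each surface ceramide became a sphingosine that survived until extraction. Internal standards correct only for later losses, and controls without ceramidase never experience the sphingosine pulse.

New sphingosine crosses the membrane readily and meets sphingosine kinases and ceramide synthases in cells at 37 °C. To halve our reading, they would need to remove about 20 pmol per minute per million cells after sphingomyelinase, or just 1 without it. Their capacity is, very roughly, several to tens of pmol per minute, so substantial loss is plausible, and the fraction could differ between conditions. Incomplete hydrolysis, or ceramide moving inward before the ceramidase reaches it, would also make us read low.

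We could lose sphingosine into the medium too. Without serum or albumin, most should stay with the membranes, so that is a smaller concern, which extracting cells and medium together removes.

We can therefore say that at least about 10 pmol per million cells becomes accessible to ceramidase over ten minutes at rest, and at least about 200 after sphingomyelinase, the latter mostly made from sphingomyelin by our treatment. Both probably underestimate the pools, and the true ratio needn't be twentyfold. To estimate their size, we should run a ceramidase time course, measure sphingosine-1-phosphate, and add labelled sphingosine during the incubation to track recovery. Repeating with kinase and synthase inhibition, or in fixed cells, should show how much we are missing.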